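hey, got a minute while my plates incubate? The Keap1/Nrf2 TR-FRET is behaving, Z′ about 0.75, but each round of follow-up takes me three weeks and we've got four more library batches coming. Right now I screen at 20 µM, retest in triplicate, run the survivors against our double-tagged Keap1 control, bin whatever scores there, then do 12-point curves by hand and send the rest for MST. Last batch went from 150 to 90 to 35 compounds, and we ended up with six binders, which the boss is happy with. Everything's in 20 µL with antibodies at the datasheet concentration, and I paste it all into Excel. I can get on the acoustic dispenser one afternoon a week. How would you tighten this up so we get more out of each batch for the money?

I'd change the counter-screen first, because it may be costing you binders. Your control contains Keap1, so a real ligand may score there, possibly by changing how the tagged molecules associate. That step removed 55 of your 90 compounds. Many may be junk, but this control can't tell you which. Rerun those 55 against a tag-only control, such as His-GST if those are your tags, with the same protein concentration, antibodies and buffer as your Keap1 control. Bin those that inhibit it at concentrations similar to the primary assay. Anything clean there with a normal donor channel deserves MST on GST-free Keap1. Compounds that aggregate or unfold Keap1 could pass too, so confirm the best binders by co-IP.

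For speed, merge the triplicate retest, tag-only counter-screen and hand curves into one acoustic session. Four concentrations in duplicate for 150 hits, say 20, 5, 1.25 and 0.3 µM, takes four 384-well plates per assay, including controls. Backfill to constant DMSO, then send the best straight to MST and save 12-point curves for confirmed binders the following week. Seal and freeze spare predispensed plates so repeats don't wait for your slot. That should bring a round down to about two weeks or less.

For cost, try 10 µL in low-volume plates and cross-titrate the antibodies at full, half and quarter strength. Halving both volume and concentration cuts antibody spending fourfold. Take the cheapest condition that holds Z′ above about 0.6 and leaves the IC50 of unlabelled Nrf2 peptide unchanged. Check it on a whole sealed plate, and go to 15 µL if the edges drift. I'd keep screening at 20 µM, since your hit numbers are manageable.

Replace the pasting with an R script or KNIME workflow that joins reader exports to dispenser maps, fits curves and flags donor changes beyond about 20%. Power Query will handle the imports if you'd rather stay in Excel. If MST becomes the queue, cluster hits by scaffold and run two or three of each first, leaving obvious electrophiles until last because Keap1 is so cysteine-rich.

Use your next dispenser afternoon for the 55 rejects and the antibody test. You've already paid to find those compounds, so any you rescue will be your cheapest binders.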